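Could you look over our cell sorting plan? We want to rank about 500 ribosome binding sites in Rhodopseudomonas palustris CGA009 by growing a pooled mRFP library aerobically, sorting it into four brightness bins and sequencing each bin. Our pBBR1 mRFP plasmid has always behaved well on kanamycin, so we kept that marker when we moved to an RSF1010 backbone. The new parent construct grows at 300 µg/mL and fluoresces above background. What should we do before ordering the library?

Build the parent with gentamicin resistance, select at 300 µg/mL, and confirm that cells keep it. In CGA009, kanamycin can maintain pBBR1 mRFP well yet leave RSF1010 below one copy per chromosome. The culture still grows and glows, but your sorter would be binning cells partly by plasmid content.

1. Expose wild type to each antibiotic in your sorting medium and record when growth stops. Then plate washed cells without drug and allow ten days for colonies. You want fast arrest without recovery. Kanamycin acts slowly here, which may explain poor maintenance, although that link is unproven.
2. Point the marker away from mRFP or separate them with a terminator such as rrnC. Read-through can inflate signal severalfold.
3. Grow independent transformants of this finished parent to mid-exponential phase and extract total DNA. Your pBBR1 plasmid cannot stand in for it.
4. Run qPCR for the marker and the single-copy chromosomal gene dxs, with standard curves of 90–110% efficiency. Divide marker copies by dxs copies. This is the deciding measurement, and a ratio below one means the backbone is not ready.
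5. Count dark cells on the cytometer, using wild type to set the gate. Check fresh transformants and revived stocks. Even a well-maintained plasmid can leave roughly a fifth of cells dark, so some reads in your lowest bin will come from good variants.
6. Repeat the checks if you later grow the library phototrophically. Copy number can shift, and gentamicin's maintenance advantage there is only inferred. You would also need another readout, such as an enzyme assay, because mRFP requires oxygen.

If maintenance disappoints, change the marker before increasing the dose, which slows growth without a known benefit. Integration into the native plasmid is another option, provided you confirm segregation. Order the library once the exact parent passes.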